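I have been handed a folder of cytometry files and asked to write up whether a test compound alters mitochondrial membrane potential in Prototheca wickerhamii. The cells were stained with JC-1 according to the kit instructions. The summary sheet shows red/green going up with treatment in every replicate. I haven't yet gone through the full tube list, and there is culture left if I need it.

My first thought is hyperpolarization, but that assumes the dye behaves normally here. In this organism CCCP, which ought to depolarize, can send the ratio upward too. Agreement between replicates cannot settle that. The reversal rests on little evidence and has no established cause, so I need to see what our own cells do.

I'll look for a CCCP tube first. If there isn't one, I'll stain vehicle, compound and a CCCP series together, keeping dye-free treated cells for background. For each replicate I'll compute F, the corrected red/green ratio divided by the vehicle's ratio.

If CCCP gives F clearly under 1, I can tentatively read the data conventionally, then confirm with another probe that passes its own uncoupler check. Otherwise I have no direction. Even matching CCCP wouldn't prove depolarization. I'll also want propidium iodide and DCFH-DA aliquots at the same dose and time, though leakage and oxidation only add context.

Should CCCP rise, my draft will say: "Both the compound and CCCP increased the ratio. Mitochondria may be perturbed, but whether and which way potential changed remains unresolved."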